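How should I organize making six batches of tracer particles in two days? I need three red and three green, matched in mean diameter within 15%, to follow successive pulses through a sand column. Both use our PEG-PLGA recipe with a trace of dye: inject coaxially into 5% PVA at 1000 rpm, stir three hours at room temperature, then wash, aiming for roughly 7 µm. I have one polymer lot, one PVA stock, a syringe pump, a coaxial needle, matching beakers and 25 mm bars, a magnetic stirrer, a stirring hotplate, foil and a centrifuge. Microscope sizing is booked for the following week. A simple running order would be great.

Six three-hour stirs in two days invite running red on one stirrer and green on the other. But the stirrer also breaks the injected stream into droplets, which sets particle size. Two devices reading 1000 rpm can differ in actual speed and magnetic coupling, and their motors can warm the beaker differently, changing viscosity and solvent loss. Giving each color its own device could build in a size difference above 15%, which you would not discover until the following week. In sand, that could make one pulse travel differently from the next.

The other materials offer less room for trouble. One polymer lot and one PVA stock keep viscosity and interfacial tension consistent, and matching beakers and bars preserve the mixing geometry. Trace dye is unlikely to alter droplet formation much. Foil slows evaporation as well as blocking light, and centrifugation can discard fines as well as PVA, but neither favors a color when the same recipe is followed throughout. The shared needle can carry dye forward, so flush it with your polymer solvent between batches.

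Using only one stirrer would remove the device difference, but means nine hours of stirring each day before setup and washing. Swapping colors between devices helps, though three batches cannot be divided evenly between two. Since size is mostly established during injection and early hardening, you can instead start every batch on the magnetic stirrer and move it after 90 minutes to the hotplate, with the heat off, for the remaining 90. Every batch then has the same history, including the brief transfer.

On day one, inject red at 9:00, green at 10:45 and red at 12:30. Transfer them at 10:30, 12:15 and 14:00, and wash them at 12:00, 13:45 and 15:30, making any overlapping transfer while the centrifuge runs. On day two, keep those times and run green, red, green.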